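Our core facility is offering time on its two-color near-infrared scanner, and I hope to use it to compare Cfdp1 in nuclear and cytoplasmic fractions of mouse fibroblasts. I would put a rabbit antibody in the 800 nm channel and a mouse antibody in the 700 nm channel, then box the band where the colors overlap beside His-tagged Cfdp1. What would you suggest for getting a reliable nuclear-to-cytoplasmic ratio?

Overlapping colors show only that both antibodies bind something at that position. With Cfdp1, a shared signal around 50 kDa is probably off-target, and the protein itself looks to be around 45 kDa. Treat those sizes as provisional, since they come from one knockdown line with no band quantification.

First scan equal loads of control and knockdown fibroblast lysate, after confirming depletion of the RNA. Use antibodies to unrelated regions, stain total protein, and include untagged recombinant Cfdp1 for position. Read each channel separately, giving weak bands the same attention as bright ones.

Why would two antibodies agree on the wrong band? Cross-reaction is the likely explanation, but nobody has established whether they bind the same off-target or different proteins of similar size. Whether the His tag helps create the match is also unsettled.

You can proceed without resolving either point. Calculate your ratio from the band that dims in both channels on knockdown while total protein stays constant. If no band dims, do not calculate a ratio yet.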